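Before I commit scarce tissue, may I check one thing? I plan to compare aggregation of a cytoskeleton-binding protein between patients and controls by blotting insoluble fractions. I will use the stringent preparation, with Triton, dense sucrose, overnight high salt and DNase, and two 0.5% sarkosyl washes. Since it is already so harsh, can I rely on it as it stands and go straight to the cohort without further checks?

Yes, it is the right default. In rodent brain it strips out detectable actin and preserves aggregated DISC1, while mild washing retains both. The choice also matters in practice: in some human cortex, TRIOBP-1 is about halved in mild pellets from schizophrenia and depression patients, yet turns up far more often in their stringent pellets than in those of controls.

You still need a pilot. That reversal has not been demonstrated for other proteins or tissues, and aggregates differ in how well they survive. Aggregated tau, for example, is only partly recovered.

1. Run your full preparation on spare tissue containing a known aggregate.
2. Blot input and pellet for that aggregate and for your protein's cytoskeletal partner.
3. If the partner persists, try stronger washes. If the aggregate is lost, try weaker ones. Move to imaging if no condition separates them.

As soon as the pellet keeps the aggregate without the partner, fix those conditions and start the cohort, running each pellet beside its homogenate and scoring faint bands blind as detected or undetected.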